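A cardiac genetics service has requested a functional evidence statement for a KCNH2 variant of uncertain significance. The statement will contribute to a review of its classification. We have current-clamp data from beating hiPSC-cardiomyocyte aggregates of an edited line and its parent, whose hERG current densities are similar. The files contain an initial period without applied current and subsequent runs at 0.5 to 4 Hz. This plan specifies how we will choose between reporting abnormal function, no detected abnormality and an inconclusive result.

**Endpoints.** Spontaneous APD90 and paced APD90 will each be tested at a significance level of 0.025. A paced result alone could falsely reassure the service, probably because stimuli trigger beats before the genotypes diverge in late-diastolic voltage. Similar current density does not exclude altered gating.

**Measurements.** For each aggregate and mode, we will average at least ten successive stable beats. We will extract APD90, APD20, cycle length, maximum upstroke velocity and take-off potential, read just before the upstroke or stimulus.

**Rates.** The paced endpoint will use 1 Hz or, if intrinsic beats intrude, the slowest rate controlling both lines. Captured slower runs will provide support. Faster runs will be descriptive and accompanied by capture fractions, because they preferentially exclude aggregates that repolarise slowly.

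**Decision.** Prolongation in either mode will support abnormal function. If it occurs only spontaneously and the variant beats more slowly, it must persist at overlapping cycle lengths. Depolarised take-off and a slowed upstroke will prompt deactivation measurements, since the diastolic explanation remains unproven. Reporting no detected abnormality requires precise estimates near zero in both modes. Other outcomes will be inconclusive.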